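Dear colleague,

Whenever we express a measurement relative to something else, movement in that something is passed into the result.

Microscopists follow calcium by dividing two signals from the dye Fura-2. The signals can fade at unequal rates, so the ratio slides, and a cell seems to recover faster or slower than it really does.

Urine chemists divide by osmolality, the overall concentration of dissolved material. Drinking lowers it, so any signal that fails to dilute appears to climb. Neither error can be located from the quotient alone, which brings me to your plan.

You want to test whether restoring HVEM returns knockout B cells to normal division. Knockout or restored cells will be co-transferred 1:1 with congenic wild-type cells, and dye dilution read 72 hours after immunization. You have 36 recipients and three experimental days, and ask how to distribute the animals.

Pairing within mice makes a few animals look sufficient. But your wild-type partners correspond to the second dye signal or the osmolality, and they divide less beside HVEM-deficient competitors. If restoration closes the gap, you might announce that the restored cells slowed, when mostly their neighbours recovered. Unlike fading, this shift can't be extrapolated from a resting baseline, because it arises during the response.

Since the partners aren't a fixed standard, add a wild-type littermate:reference mix, and run four mice for each of the three mixes on each day. Keep the reference preparation, allotypes, dose and immunization matched. Don't skimp on controls, since the decisive comparisons are the noisier ones between animals. With mice as replicates and days as blocks, compare knockout and restored cells with littermate cells, and separately compare their partners with the littermates' partners.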